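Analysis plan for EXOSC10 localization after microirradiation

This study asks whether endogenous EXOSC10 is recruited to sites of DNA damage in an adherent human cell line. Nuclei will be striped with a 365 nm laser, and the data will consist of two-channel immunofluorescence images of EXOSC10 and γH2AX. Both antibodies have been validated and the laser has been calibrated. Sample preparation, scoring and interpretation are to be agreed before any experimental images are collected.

Cells will receive 40 nM actinomycin D for one hour before irradiation, to shift EXOSC10 from nucleoli into the nucleoplasm. Without this step, intense nucleolar staining and a probably small free pool make true stripes easy to miss, and scoring more cells would not remove that bias.

The dose will be verified first. Unirradiated cells must show mainly nucleolar staining before treatment, followed by a fall in nucleolar signal and a rise in nucleoplasmic signal. If nucleoli do not dominate initially, the drug will be dropped. For a line other than HeLa, we will adopt the lowest concentration that produces the shift. Inhibition must stay selective for RNA polymerase I, because blocking polymerase II impairs recruitment. Faint stripes will therefore not be grounds for raising the dose, and ethynyl uridine labelling will be used to confirm ongoing nucleoplasmic transcription.

Cultures will be sensitized overnight in 10 µM BrdU. Drug additions will be offset so that exposure is equal across dishes, and the imaging medium will contain the drug. Samples will be fixed and co-stained 30 minutes after irradiation, with any earlier times treated as secondary.

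The primary outcome will be 100 × (γH2AX stripes containing EXOSC10) / (all γH2AX stripes scored). We will assess 20–30 cells per preparation and report each of three independent experiments. Biological conditions will be compared only at equivalent nucleolar release.

Two controls will accompany the samples. Treated, unirradiated cells will reveal any γH2AX caused by the drug, which intercalates into DNA and induces nucleolar stress. Untreated, irradiated cells will show what the pretreatment contributes, as no fold improvement has been established.

Conclusions will be stated for pretreated cells, whose stripe intensity and kinetics may not match those of untreated cells. Any later measurements of repair efficiency or of RPA and RAD51 will use separate cultures without actinomycin D.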